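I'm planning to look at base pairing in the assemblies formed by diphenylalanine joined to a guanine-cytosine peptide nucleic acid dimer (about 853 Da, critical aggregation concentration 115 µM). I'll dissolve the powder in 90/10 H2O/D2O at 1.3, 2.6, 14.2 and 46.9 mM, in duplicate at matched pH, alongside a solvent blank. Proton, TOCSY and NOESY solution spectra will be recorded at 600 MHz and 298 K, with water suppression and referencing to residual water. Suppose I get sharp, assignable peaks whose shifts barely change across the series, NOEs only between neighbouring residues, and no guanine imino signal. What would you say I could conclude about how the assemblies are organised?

Your samples are roughly 11 to 400 times the critical aggregation concentration, so most material should be assembled. But large assemblies tumble slowly, broadening their signals beyond detection. Sharp peaks, constant shifts and only local NOEs are just what I'd expect from the leftover free molecules, staying near 115 µM. Their imino protons would exchange with water, while paired ones inside assemblies would be invisible. Integrating against a concentration standard would show how much signal is missing.

So you could conclude essentially nothing about the assemblies' organisation, including whether the bases pair. For that, try solid-state NMR on the pelleted material, supported by infrared spectroscopy or X-ray diffraction.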